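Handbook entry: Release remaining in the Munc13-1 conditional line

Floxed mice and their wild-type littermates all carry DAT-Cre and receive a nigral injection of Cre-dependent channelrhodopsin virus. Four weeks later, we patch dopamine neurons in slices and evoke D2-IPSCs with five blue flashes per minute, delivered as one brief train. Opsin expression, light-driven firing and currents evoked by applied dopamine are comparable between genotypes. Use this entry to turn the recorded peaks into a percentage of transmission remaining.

1. Check the stimulus, because it determines whose transmitter you measure. An electrode also recruits norepinephrine axons, which escape the deletion and inflate the surviving D2 current unless suppressed with UK14,304. Here, light excites only dopamine neurons, so use the peaks as recorded.
2. Average three stable peaks per cell, then average within mice, because animals are the independent units.
3. Calculate 100 × mutant mean / control mean, bootstrapping mice to show the uncertainty.
4. Call this remaining D2 transmission, since current need not be proportional to release.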